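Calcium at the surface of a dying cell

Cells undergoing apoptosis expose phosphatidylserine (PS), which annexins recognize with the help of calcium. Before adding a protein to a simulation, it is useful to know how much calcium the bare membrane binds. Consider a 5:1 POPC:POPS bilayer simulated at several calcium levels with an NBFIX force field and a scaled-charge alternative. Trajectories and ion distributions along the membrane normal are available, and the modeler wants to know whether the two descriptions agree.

Agreement in depth does not establish agreement in binding. NBFIX alters short-range contact, and an ion can lose that contact while remaining among the headgroups. On pure phosphatidylcholine, similar distributions can conceal a large binding deficit with NBFIX.

The comparison should therefore rest on coordination. Select the phosphate and ester carbonyl oxygens together with the PS carboxylate oxygens. The last group matters because calcium can prefer it under NBFIX, so omitting it would bias the result. Locate the first calcium–oxygen radial distribution minimum in each model, near 0.325 nm. Count each ion within that periodic distance of any selected oxygen once per frame, average, and divide by the lipids in both leaflets. Plot the result against bulk concentration, taken as 55.5 M times the ion-to-water ratio farthest from the bilayer.

The ranking for phosphatidylcholine should not be carried over. Evidence for PS is thinner, and the affinities may be similar in this mixture. Settle the matter by comparing counts and contact durations at equal bulk concentration, after confirming that ions repeatedly attach and leave.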